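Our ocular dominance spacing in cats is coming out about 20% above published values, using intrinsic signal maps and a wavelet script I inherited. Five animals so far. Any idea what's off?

My best bet is the pixel size in the inherited script, which may still belong to someone else's camera or lenses. Image a ruler at the cortical focal plane with your usual binning, and account for any later resizing. Then feed the script synthetic stripes of known period. Between them, these tests separate calibration errors from analysis errors.

If the stripes come back wrong in pixels, check the conversion from wavelet scale to wavelength, which depends on the Morlet parameter. Also check that the search covers roughly 0.5 to 2 mm in steps of 0.05 mm or less.

If both tests pass, look at preprocessing. Heavy smoothing and leftover slow gradients both favor long wavelengths. Try lighter smoothing and a high-pass cutoff near 2 mm, masking vessels and window edges. Make sure you're measuring only area 17, since the wider columns of area 18 will pull the mean up.

As a fallback, measure a dozen same-eye center-to-center distances per map by hand, perpendicular to the bands. If those agree with the script and the ruler checks out, your values may simply be right. Spacing varies considerably between cats, littermates tend to resemble each other, and published histological values may be uncorrected for shrinkage, so compare against in vivo studies using a similar estimator.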